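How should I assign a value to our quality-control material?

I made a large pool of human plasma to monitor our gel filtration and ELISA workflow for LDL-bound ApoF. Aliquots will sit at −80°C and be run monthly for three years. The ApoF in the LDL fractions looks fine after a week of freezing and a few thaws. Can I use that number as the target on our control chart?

Chart **LDL-peak ApoF plus 96 kDa-peak ApoF** instead. A short freezing test misses the slow release of ApoF from LDL at −80°C. The profile holds for a couple of months, but expect about a fifth to shift to 96 kDa by six months, and most to shift eventually. An LDL-only chart would drift downward even with a perfect assay.

On each run, measure all fractions from before LDL through the end of albumin and a little beyond. Identify LDL from cholesterol and the 96 kDa position from size markers. Draw boundaries at the ApoF troughs, multiply each concentration by its fraction volume, add the two relevant peaks, and divide by the volume of plasma applied. Track the HDL-associated 470 kDa peak separately, as it appears not to change. All three together should come within about 10% of the unfractionated value.

The time course is poorly defined, so avoid a fixed adjustment per month. Verify the approach by checking that the sum stays near your initial value as the pool ages.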